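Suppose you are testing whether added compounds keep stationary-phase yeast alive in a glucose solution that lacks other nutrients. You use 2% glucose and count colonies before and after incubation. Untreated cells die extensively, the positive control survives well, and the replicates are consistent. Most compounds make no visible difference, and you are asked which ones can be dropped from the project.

**Question 1. Do these data justify dropping the compounds that failed?**

They do not. Killing tends to reach its maximum around 10 mM glucose, yet cells become harder to rescue at 2%, which is 110 mM. A compound worth about three logs of survival at the lower dose can look inert at the higher one. Consistent replicates simply repeat the masking, and a powerful control can overcome it. All you can say is that you detected no protection at 2% glucose.

**Question 2. What experiment would give them a fair test?**

Retest them at the lowest glucose dose that still gives full killing. To find it, treat wild type with 0, 2, 4, 6, 8, 10, 20 and 110 mM at fixed culture age, density, temperature and duration, with 2% sorbitol throughout. Check that the curve flattens while survivors are still measurable. If titration is impossible, begin with 10 mM (1.8 g/L), remembering that this value comes from one auxotrophic background and should not be assumed for growing cells.

Set up that dose beside 110 mM and a glucose-free control. Add compounds at about 1, 10 and 110 mM, since poor nitrogen sources may need the top level. Limit arginine to 1–10 mM because it inhibits growth from 10 mM. Keep compounds that are toxic alone, as they may still protect. A shorter incubation in 2% glucose is not a proven substitute.

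**Question 3. How do you decide what counts as rescue?**

Work out S = final CFU / initial CFU, then log10(S_compound / S_untreated) within each glucose dose. Put confidence intervals on both values and on their difference. Measure leftover glucose in the low-dose tubes to exclude exhaustion, and examine hits after one hour with reactive oxygen and propidium iodide stains. Describe a benefit found only in low glucose as dose-dependent, and remember that a nonsignificant result may still hide modest protection.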